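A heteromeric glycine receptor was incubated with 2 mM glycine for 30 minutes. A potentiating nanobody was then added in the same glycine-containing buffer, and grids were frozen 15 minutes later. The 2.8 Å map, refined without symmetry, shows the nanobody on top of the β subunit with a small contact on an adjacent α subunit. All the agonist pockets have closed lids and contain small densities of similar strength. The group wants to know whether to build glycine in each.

Ligand density in a cryo-EM map reflects the fraction of particles that held the ligand at the moment of freezing. That fraction depends on both affinity and access.

For a simple accessible site at ligand concentration L, occupancy θ changes as

dθ/dt = k_on × L × (1 − θ) − k_off × θ.

Starting from an empty site, this gives

θ(t) = [L / (L + K_d)] × [1 − exp(−(k_on × L + k_off) × t)],

where K_d = k_off / k_on. The usual expectation of full occupancy therefore needs L to be well above K_d and enough time for the exponential to vanish.

The second condition can fail when a potentiator reaches the receptor before the agonist. It may close the lid on a subunit it touches, even from far away, and slow entry so much that the pocket is still empty at freezing. Evidence for this is limited, and it is tested by comparing the two orders of addition.

Here, however, glycine had 30 minutes with the receptor before any nanobody was present, and its concentration was maintained afterward. The pockets filled while they were freely accessible. The nanobody then met occupied receptors and favored the conformation they already had. Its small contact on α gives no reason to predict a vacancy, and the similar densities agree with that.

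The group can therefore build in the ordinary way:

1. Fit glycine into the density at each pocket of the unsymmetrized map.
2. Refine the ligands together with the surrounding side chains.
3. Check the fit, the hydrogen bonds and the ligand B factors relative to neighboring atoms.
4. Report the concentration, the sequence of additions and the incubation times.

The model should contain glycine at every site, subject to that routine validation. No additional preparation is needed to answer this question.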